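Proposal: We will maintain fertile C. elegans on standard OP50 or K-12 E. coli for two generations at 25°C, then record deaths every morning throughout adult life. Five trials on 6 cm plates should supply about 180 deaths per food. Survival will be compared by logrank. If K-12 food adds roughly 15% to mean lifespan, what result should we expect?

Review: The analysis takes one total across stages that need not respond alike, and a local change can vanish in such a total. In blood vessel cells, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane, yet whole-cell assays miss this because Rho remains active elsewhere.

Here the change is local in time. At 25°C these diets mainly affect the first ten days or so of adulthood, after which the curves approach or cross. Expect an early gap, quite possibly with a nonsignificant logrank result despite the real gain.

Please name the early-weighted generalized Wilcoxon test as primary now, stratify it by trial, and report logrank too. Estimate the difference in mean lifespan with a confidence interval, and do not translate a large logrank p-value into a small effect.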